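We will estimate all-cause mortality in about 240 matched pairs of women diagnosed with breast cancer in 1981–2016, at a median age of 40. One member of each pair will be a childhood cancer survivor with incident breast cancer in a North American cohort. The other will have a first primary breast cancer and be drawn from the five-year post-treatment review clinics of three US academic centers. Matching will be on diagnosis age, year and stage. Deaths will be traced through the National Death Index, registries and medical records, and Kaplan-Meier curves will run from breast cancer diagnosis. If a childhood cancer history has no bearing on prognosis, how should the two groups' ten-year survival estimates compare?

A Kaplan-Meier curve starting at diagnosis assumes that any woman's death from that day onward could have been counted. That is true for the childhood cancer survivors. The controls, however, had to live at least five years to attend a review clinic, so their curve will stay at 100% over that period by construction. Matching on stage cannot restore the women who died earlier.

The controls will therefore appear to survive better even if childhood cancer history has no effect. As a rough illustration, if both groups truly have 85% survival at five years and 75% at ten, the survivors will show 75% and the controls about 88% (0.75/0.85). That is a spurious gap of 13 percentage points.

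Academic centers might also have somewhat better outcomes, but that effect is probably much smaller after matching, and National Death Index tracing should capture US deaths similarly in both groups. Neither compares with excluding every early death from one group.

We will therefore not read a gap measured from diagnosis as excess mortality. To estimate ten-year survival from diagnosis, we will draw controls from the centers' tumor registries, regardless of later attendance. If only clinic controls are available, we will compare women alive at a common landmark, rematch them, and enter each control no earlier than her qualifying visit. That comparison should show similar survival under no effect, but it will say nothing about the first five years.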